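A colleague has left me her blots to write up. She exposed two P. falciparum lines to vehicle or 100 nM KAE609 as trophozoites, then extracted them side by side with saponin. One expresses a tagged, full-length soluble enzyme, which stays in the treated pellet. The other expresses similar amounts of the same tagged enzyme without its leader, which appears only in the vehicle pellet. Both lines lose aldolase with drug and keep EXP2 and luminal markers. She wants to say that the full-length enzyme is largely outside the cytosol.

Blots like these arise when drug treatment makes the parasite surface sensitive to saponin, so that cytosol washes away while organelles and membranes are spun down. A surviving band is informative only if that protein would have escaped had it been cytosolic.

With aldolase as the sole evidence, I could not assume that at 100 nM. Other enzymes may need 1 µM to clear fully, and their leftovers can pass for organellar protein. In that case I would ask for a two-hour treatment at the higher concentration.

But her leaderless enzyme cleared completely. It carries the same tag, is similarly abundant and went through the same extraction, so this dose was evidently sufficient for this protein. I can take the retained band at face value.

I will calculate retention in the normal way, dividing the enzyme/EXP2 ratio of the treated pellet by that of the vehicle pellet. My text will describe a leader-dependent organellar or membrane-associated pool, with the two lines shown together. Naming the compartment would take microscopy, but her claim stands as worded.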